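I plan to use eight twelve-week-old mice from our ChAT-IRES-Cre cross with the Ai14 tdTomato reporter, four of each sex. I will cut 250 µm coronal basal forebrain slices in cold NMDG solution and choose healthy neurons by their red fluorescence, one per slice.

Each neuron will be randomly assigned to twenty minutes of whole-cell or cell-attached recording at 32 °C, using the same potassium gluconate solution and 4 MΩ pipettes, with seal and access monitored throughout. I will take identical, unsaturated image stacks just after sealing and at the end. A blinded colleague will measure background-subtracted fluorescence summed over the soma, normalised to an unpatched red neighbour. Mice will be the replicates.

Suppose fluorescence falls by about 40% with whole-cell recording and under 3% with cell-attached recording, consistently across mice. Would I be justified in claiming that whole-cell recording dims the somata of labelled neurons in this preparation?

Light exposure and the passage of time can both dim a cell in a slice, so the claim rests on whether your two groups differ in anything besides breaking in. They receive the same two stacks, temperature, solution and twenty minutes under a sealed pipette. Bleaching, lamp drift or general decline of the slice would therefore affect both, and the unpatched neighbour corrects for much of that anyway. None of these could plausibly produce 40% in one group and under 3% in the other.

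Could breaking in change the measurement without changing total fluorescence? Whole-cell recording can swell a soma or shift it slightly. Swelling would lower mean pixel brightness, but you are summing over the soma, so spreading the same signal through a larger volume matters little. Stacks accommodate small shifts in focus, and unsaturated images keep the starting values trustworthy. Monitoring the seal and access would reveal a failing recording or an accidental break-in, and the latter would tend to shrink your difference.

Choosing cells by their red fluorescence may favour bright ones, but random assignment shares that preference between groups, and blinding protects the outlining of somata. Eight mice is a modest number, yet you count animals as the replicates, and an effect this large and consistent across them would be very hard to attribute to chance.

The result also makes physical sense. The tdTomato in Ai14 is a soluble protein, and breaking in connects the cytoplasm to a vastly larger pipette volume containing none of it. A protein of about 54 kDa should leave more slowly than small ions, so partial loss over twenty minutes is reasonable. Your comparison does not separate washout from other consequences of exchanging the cytoplasm, but your claim does not name a mechanism.

So yes, with those results I would be confident in saying that whole-cell recording dims the somata of labelled neurons in this preparation. Run the experiment as you have designed it.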